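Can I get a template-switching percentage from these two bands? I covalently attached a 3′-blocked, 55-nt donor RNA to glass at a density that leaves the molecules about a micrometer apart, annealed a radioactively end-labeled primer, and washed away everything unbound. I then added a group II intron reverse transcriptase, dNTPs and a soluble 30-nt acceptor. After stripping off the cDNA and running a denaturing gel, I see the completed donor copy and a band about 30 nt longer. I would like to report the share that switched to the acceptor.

Best answer: Yes, use the band intensities. Length misleads when the enzyme can jump to another donor, even a 3′-blocked one, or when free primer initiates at template ends. Bands of the expected size may then lack acceptor and need sequencing. Your donors, however, are anchored far beyond one another's reach, and you washed out free primer, so the acceptor is the only other template available. Calculate 100 × S / (U + S), where S is the longer band and U is the completed donor copy, including its non-templated additions. End-labeled products need no length correction.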